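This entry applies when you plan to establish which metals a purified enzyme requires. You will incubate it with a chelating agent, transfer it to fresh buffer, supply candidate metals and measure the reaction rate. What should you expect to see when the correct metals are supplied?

1. Expect that even correct metals may fail, because recovery can depend on the chelator. ColT's isolated peptidase domain recovers with zinc plus calcium after overnight EDTA, but not after 1,10-phenanthroline.
2. Try both chelators alongside an unstripped control, since outcomes differ between labs and your enzyme may behave differently.
3. Desalt and test no metal, single metals and combinations, because activity may survive stripping and metals may be needed together.
4. Continue with a chelator that allows recovery above baseline, and assign the requirement from that treatment.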